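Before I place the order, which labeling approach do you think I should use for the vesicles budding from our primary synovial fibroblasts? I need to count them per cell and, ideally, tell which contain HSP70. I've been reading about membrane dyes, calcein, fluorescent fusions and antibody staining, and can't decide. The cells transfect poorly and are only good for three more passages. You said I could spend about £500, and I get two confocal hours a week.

I'd use antibody staining on fixed cells, with a surface marker to outline the vesicles and anti-HSP70 in a second color. It needs no transfection, and fixed coverslips can wait for your confocal slot. CD44 is a good outline because synovial fibroblasts have plenty. Buy a directly conjugated anti-CD44 and an antibody against inducible HSP70 validated for immunofluorescence, from different host species. Small sizes should roughly fit £500 if you can borrow a cross-adsorbed secondary.

Seed sparsely on #1.5 coverslips and fix in warm 4% formaldehyde for 10 to 15 minutes. Stain CD44 before permeabilizing, then fix again for five minutes. Permeabilize with 0.05% saponin, keeping it in the HSP70 and secondary solutions with 1% BSA. Pipette gently and avoid routine 0.1% Triton, which can strip the buds. Even gentle staining can remove many, so treat your counts as lower bounds.

Use your first passage for a pilot, including an unpermeabilized coverslip, a control without the HSP70 primary, and a heat-shocked positive control (42°C for an hour, then about six hours of recovery). Check vesicle loss by counting large buds in transmitted light after fixation and again after staining. If saponin strips them, try 0.0015% SDS plus 0.0006% Triton X-100 in PBS for eight minutes at room temperature, wash once gently and continue without detergent. That is a macrophage recipe, so recheck retention and HSP70 signal. The pilot leaves two passages for the experiment. Fix spare coverslips each time, and freeze a vial now if you can.

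Take stacks with a 60× or 63× oil objective at about 80 nm pixels and 0.3 µm steps, aiming for 20 to 30 cells per condition per donor. Count buds in the CD44 channel before scoring HSP70. You'll be measuring attached vesicles larger than roughly 0.3 µm.

If CD44 is patchy, fluorescent wheat germ agglutinin applied before permeabilization is a cheap substitute. Calcein AM is better for watching intact vesicles bud live, but it won't survive this staining. I'd skip lipophilic dyes, which form vesicle-like aggregates, and save fusions for a cell line that transfects well.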